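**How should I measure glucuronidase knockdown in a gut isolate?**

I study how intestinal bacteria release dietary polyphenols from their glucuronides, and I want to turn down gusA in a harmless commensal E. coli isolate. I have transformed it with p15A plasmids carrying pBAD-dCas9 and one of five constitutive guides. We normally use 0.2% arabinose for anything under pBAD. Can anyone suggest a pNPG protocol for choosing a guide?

**Best answer**

The most important choice is to start with no arabinose. At 0.2%, it can keep GusA low even with glucuronide present, probably through catabolite repression. Useless guides then look effective, and giving the control arabinose too cannot bring back the missing range. You may not need induction anyway, since pBAD leakage can support roughly 100-fold knockdown, even when dCas9 is faint on a blot.

That expectation comes from BL21(DE3), so test your isolate as follows.

1. Use a no-guide control and your likeliest guides, which target the non-template strand within about 500 bases of the start codon. Add a gusA deletion if you have one.
2. Dilute overnight cultures 1:50 in selective LB with 1 mM pNPG and no added sugar. Avoid 2–5 mM pNPG, which slows growth. Include a second no-guide culture without pNPG.
3. After three hours at 37°C, wash away the yellow product and record OD600.
4. Permeabilize with SDS and chloroform. These guides also repress the downstream transporter, so intact cells would confuse uptake with enzyme activity.
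5. Combine 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. Read at 405–410 nm each minute at 37°C.
6. Calculate units as 1000 × linear absorbance change per minute / (0.02 mL × OD600). Divide induced control units by guide units to get fold knockdown.

Look for pNPG to lift the control about 100-fold and for good guides to stay near the uninduced level. If they do, carry on without arabinose.

If all five are weak, work upward from very low arabinose doses, accepting only those that maintain control activity, or express dCas9 from the glucuronide-responsive gusA promoter. Repeat the pilot if you change medium for the polyphenol work. If knockdown must begin at a chosen time, you will need a tighter promoter.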